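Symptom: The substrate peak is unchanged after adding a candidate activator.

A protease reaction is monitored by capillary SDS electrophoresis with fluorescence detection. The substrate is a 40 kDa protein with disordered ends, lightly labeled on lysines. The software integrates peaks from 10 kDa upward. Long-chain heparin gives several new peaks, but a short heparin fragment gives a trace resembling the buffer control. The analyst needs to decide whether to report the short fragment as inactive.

Treat the result as inconclusive. A cofactor can alter where a protease cuts as well as how fast. Losing about 2 kDa from one end leaves most lysine labels on a product that may migrate within the parent peak. The released peptide carries little or no dye and falls outside your integration window. Long-chain heparin demonstrates only that larger fragments are detectable.

1. Make substrate with a single reactive cysteine at the outermost position of the favored tail, and attach a dye suited to your detector. This is the essential change, because any clip there now takes fluorescence out of the parent peak. If the favored tail is unknown, prepare both versions and compare them.
2. Purify away unconjugated dye. Inject dye alone to locate any residual peak.
3. Record and integrate the whole trace. Inject a labeled peptide of about 2 kDa to verify that it separates from dye and system peaks. If it does not, use a Tris-Tricine gel, retain the front, and scan before staining.
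4. Collect a time course for each heparin, starting at zero, with matched salt, pH and temperature. Run controls omitting heparin and omitting enzyme. Avoid desalting the quenched samples by size, which could discard the peptide.
5. Call a heparin activating if any product peak, however early it migrates, grows above both controls.
6. Check that the parent peak shrinks as products grow, and use catalytically inactive enzyme to help exclude a contaminating protease.
7. Correct parent peak areas for injection differences with an internal standard, then divide by the time-zero value. Fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant. Compare initial rates, k(1 − P).
8. Report product sizes and any protease self-cleavage separately.

The verdict applies only to the chain lengths, substrate and buffer tested. If all products prove large and well resolved, dye position matters less.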